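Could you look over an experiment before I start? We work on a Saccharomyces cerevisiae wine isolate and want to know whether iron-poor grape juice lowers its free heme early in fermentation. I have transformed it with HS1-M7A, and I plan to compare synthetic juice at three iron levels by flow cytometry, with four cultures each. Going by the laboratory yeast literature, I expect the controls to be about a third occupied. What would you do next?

Transform in HS1 as well, and sequence HAP1. Your expected baseline belongs to S288C derivatives, where a transposon partly disables that gene. Your isolate may well have a working copy. Functional Hap1 keeps free heme much lower in perfectly healthy cells, so M7A could sit at its floor at all three iron levels and falsely suggest that iron makes no difference.

1. Calibrate each sensor in your isolate. Heme-depleted cells give R_empty, and permeabilized cells saturated with hemin give R_full, with R being eGFP/mKATE2.
2. Read both in iron-replete juice and calculate occupancy as (R − R_empty)/(R_full − R_empty).
3. Keep the one whose room to fall most clearly exceeds the scatter between cultures. If Hap1 works, that will probably be HS1. If it is defective, HS1 will probably be saturated and M7A will serve.
4. Run the iron series, and assay total heme separately, since the two pools can move in opposite directions.

For orientation, Hap1-functional W303 on glucose loads HS1 to roughly 70% and M7A to a few percent. Those figures rest on few cultures and may not carry over to juice, so let your pilot decide.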